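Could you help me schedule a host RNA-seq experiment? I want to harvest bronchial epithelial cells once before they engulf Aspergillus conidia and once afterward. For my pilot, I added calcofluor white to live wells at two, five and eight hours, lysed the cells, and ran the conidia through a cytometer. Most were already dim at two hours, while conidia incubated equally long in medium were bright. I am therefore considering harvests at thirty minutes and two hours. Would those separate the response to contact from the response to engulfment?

Hold off on sequencing, because both harvests could precede uptake. Conidia exposed to epithelial cells can stain weakly while still outside. Your medium controls miss this change, so most conidia can look engulfed when almost none are.

Rebuild the time course by locating them directly.

1. Label conidia with calcofluor before infection, and keep serum constant.
2. Fix wells from thirty minutes through nine hours. Stain membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Collect confocal z-stacks spanning whole cells. Accept only conidia fully enclosed in orthogonal views as internal.
4. Score 100–200 cell-associated conidia per well, with three wells in each of three independent experiments. Include macrophages as a positive control.
5. Calculate percent uptake as 100 × internal / (internal + surface-bound).

Schedule the contact harvest when conidia are attached but uptake is negligible, and the second after uptake clearly rises. Timing may differ between lines. Even late, only a minority may be inside, so bulk RNA will probably reflect both contact and engulfment.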